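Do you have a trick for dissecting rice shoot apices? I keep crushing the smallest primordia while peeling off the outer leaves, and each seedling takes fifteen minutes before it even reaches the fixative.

Stop peeling earlier, and fix the apex with its inner leaves still on. Cut a 5 mm piece of shoot base, including the junction with the roots, and remove only the outer two or three leaves. Shave one side with a fresh razor to let fixative in, then drop it straight into cold FAA and vacuum infiltrate for 15 minutes, twice. Leave it overnight at 4°C.

For sections, embed it as it is, since the remaining leaves protect the primordia. For whole apices, finish in 70% ethanol, where the tissue is firmer. Pin the base, slit each sheath lengthways with a fine needle and roll it outwards.

If you need live apices, use the same slitting approach under water, gripping only the stem below.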